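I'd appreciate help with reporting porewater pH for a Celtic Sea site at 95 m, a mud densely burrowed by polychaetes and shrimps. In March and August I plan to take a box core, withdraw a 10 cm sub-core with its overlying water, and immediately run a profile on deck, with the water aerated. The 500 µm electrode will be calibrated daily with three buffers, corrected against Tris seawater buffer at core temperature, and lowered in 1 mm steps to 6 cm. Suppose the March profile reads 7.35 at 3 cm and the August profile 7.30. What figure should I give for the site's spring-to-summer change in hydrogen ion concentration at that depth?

Let's convert first. A pH of 7.35 is about 44.7 nmol/kg of hydrogen ion and 7.30 is about 50.1, a rise of 12%. So we need 0.05 pH units to be attributable to season.

Now we ask what each step does. The buffers and Tris correction fix the electrode scale, but the core can warm on deck, lowering pH by roughly 0.01–0.015 per degree. A few degrees would matter, although prompt profiling limits this. Aeration strips CO2 and adds oxygen at the surface, but diffusion takes days to reach 3 cm, so that matters mainly down open burrows. Coring cuts those burrows and disturbs their ventilation, while the electrode itself may enter one.

That brings us to the largest problem. Our 500 µm tip samples one narrow track through mud containing flushed burrows, acidic oxidation zones in their walls, and reduced sediment between them. Spots centimetres apart could easily differ by roughly 0.1–0.3 units, several times our signal. The sixty depth steps all belong to that one track, so two profiles taken on the same day could readily differ by more than March and August do.

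We therefore have no defensible figure for the site's seasonal change. We can report the two readings and their nominal 12% difference, stating that it cannot be separated from spatial variation. To estimate a seasonal change, we need several profiles in each of several independent box cores per season, held at bottom temperature, with cores as the replicates.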